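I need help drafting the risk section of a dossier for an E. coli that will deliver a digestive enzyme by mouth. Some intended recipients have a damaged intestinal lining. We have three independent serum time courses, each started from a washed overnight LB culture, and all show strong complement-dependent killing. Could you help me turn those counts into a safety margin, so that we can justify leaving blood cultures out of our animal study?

All three time courses began in LB, whereas any bacteria entering a patient's blood would come from the intestine. Prior growth can reverse this assay's outcome, so your margin might disappear altogether. No standard discount will fix that, because strains respond differently.

Keep the blood cultures, and collect the following data before drafting.

Grow the product strain and controls in LB and in M9 salts with 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. Use washed starters and only essential supplements. At matched growth phase, wash the cells and mix one part with nine parts normal or heat-inactivated serum. Count at zero, one and three hours, repeating on separate days.

Where feasible, also assay uncultured bacteria from the feces of germ-free mice colonized for five days. Such cells appear to resemble M9 cultures, but the evidence covers few strains.

Report CFU(t)/CFU(0) for every condition, and base the dossier on the highest value in normal serum. Replication would rule out claiming complement as a safeguard, although it would not demonstrate disease.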